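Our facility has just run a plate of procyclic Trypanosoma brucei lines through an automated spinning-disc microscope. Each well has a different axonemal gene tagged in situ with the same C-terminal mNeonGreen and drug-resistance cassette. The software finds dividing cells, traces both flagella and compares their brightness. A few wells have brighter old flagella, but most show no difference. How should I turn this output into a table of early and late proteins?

Label the wells with no difference "fusion enters growing flagella" for now. That group could contain late proteins, because a C-terminal tag can flatten the difference between flagella while the axoneme still labels properly. Your cassette displaces each gene's 3′ untranslated region, a major site of regulation, and the tag may also upset protein contacts. Consistency across the plate offers no protection, since every well shares the design. The evidence is too sparse to predict how many are affected.

Build a companion plate of N-terminal mNeonGreen lines with their native 3′ ends. Have the software compute (new signal minus background)/new length, divided by (old signal minus background)/old length. Check that it calls the posterior flagellum new, discard barely detectable lines, and display the score against new flagellum length for each construct.

Enter "early, supported by both tags" where both scores remain around one. Enter "possibly late" where only the N-terminal score is low. Follow up every mismatch in unmodified cells, by antibody or by electron microscopy if the structure is recognisable.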